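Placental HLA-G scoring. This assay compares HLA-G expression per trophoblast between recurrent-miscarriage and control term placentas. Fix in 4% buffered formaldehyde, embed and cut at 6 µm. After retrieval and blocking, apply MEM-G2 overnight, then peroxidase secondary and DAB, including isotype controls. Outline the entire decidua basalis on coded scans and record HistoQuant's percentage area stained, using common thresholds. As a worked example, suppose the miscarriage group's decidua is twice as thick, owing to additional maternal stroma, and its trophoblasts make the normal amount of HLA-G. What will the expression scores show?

The miscarriage group will score about half as high as the controls, even though its trophoblasts express HLA-G normally.

Percentage area stained is the positive area divided by the whole outlined area. In the decidua basalis, HLA-G staining comes from extravillous trophoblasts, while maternal stroma is essentially negative. Extra stroma therefore enlarges the denominator without adding signal. If trophoblasts stain 3 mm² of a 10 mm² control region, the score is 30%. The same trophoblasts in a 20 mm² region score 15%.

Coding, common thresholds and isotype controls cannot correct this, because the staining is being measured accurately. The difference lies in tissue composition, and it affects one group systematically, so more placentas would only make the misleading result more convincing.

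To compare expression per trophoblast, identify those cells independently with cytokeratin 7, by double staining or on an adjacent section, and measure HLA-G optical density within them. Report decidual thickness and trophoblast density separately. On that basis, the two groups in this example should show the same expression.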